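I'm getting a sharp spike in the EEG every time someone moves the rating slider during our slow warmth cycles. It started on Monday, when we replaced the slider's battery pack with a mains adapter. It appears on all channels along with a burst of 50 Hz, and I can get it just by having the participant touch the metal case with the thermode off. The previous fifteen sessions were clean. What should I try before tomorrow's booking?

Go back to the battery pack. The adapter is almost certainly the cause: many are unearthed switch-mode supplies that leak a little mains current to their output, and from there to the case. Touching it passes that current through the participant, giving you a spike and 50 Hz on every channel.

Keep the adapter away from participants until it has been checked. The leakage may be within normal limits, but you can't tell that from the EEG, and they're wearing low-impedance electrodes. Ask whether anyone felt a tingle, and report it if so.

To confirm the fix today, refit the battery and unplug the adapter from the wall. Record a colleague for a minute each sitting still, touching the case and moving the slider, then repeat with the thermode running. If that's clean, you're ready. If not, check these in order:

- A shield or ground wire may have come loose during the swap. Inspect the connector and check continuity.
- Cables may have moved. Route the slider lead and mains cables well away from the electrode leads and headbox.
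- A poor ground or reference electrode may be magnifying the pickup. Prepare both again, aiming for under about 5 kΩ with passive electrodes.

If it persists, use a plastic mouse or trackball tomorrow and note the change. Should you need mains power in the long run, get a medical-grade isolated supply (IEC 60601-1) and have your electrical safety technician test the whole setup. Don't improvise an earth connection to the case or participant. Two battery packs in rotation are simpler.

Flag every session since Monday, too. A notch filter will leave the spikes, and because slider movements follow the warmth cycle, they can land at your stimulus frequency and mimic a response. Interpolate over brief spikes before filtering, drop badly affected trials, and check that your results hold without those sessions.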